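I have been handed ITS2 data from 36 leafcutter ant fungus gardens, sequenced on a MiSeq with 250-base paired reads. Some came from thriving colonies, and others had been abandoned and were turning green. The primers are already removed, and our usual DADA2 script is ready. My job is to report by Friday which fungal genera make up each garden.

Green growth makes me think of Trichoderma, whose forward reads can lose quality abruptly near base 125. Our script would leave those tails attached, and the pairs would fail filtering or merging. I could end up reporting the dominant mold as absent.

I will first run every library through paired-end Trimmomatic with SLIDINGWINDOW:5:20, so each read ends where its own quality gives out. Then I will filter the intact pairs, learn errors, denoise and merge. An untrimmed run alongside will show which genera return, and whether any long amplicons lose their overlap.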